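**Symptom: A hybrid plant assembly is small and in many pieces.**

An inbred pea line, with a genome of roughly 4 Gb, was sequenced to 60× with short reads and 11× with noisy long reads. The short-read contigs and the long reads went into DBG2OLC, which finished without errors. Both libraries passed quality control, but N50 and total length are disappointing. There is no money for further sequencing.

The usual response is to keep every contig and loosen the overlap settings, which leaves misleading anchors in place. Contigs from collapsed retrotransposons make unrelated long reads look like neighbours. Low-depth contigs are often erroneous, and very short ones offer few useful k-mers.

**Remedy:** Draw a scatter plot of depth versus length for the unscaffolded contigs. Read the single-copy depth from the cluster of long contigs, because nominal coverage usually overstates it. Remove anything below about half or above 1.5 times that value, adjusting to the band's edges, and anything of 300 bp or less. Most entries may go, along with a third to a half of the bases. The assembly can nevertheless grow, since the long reads supply the sequence between anchors. Rerun with `LD 0` to rebuild the compressed reads, keep `RemoveChimera 1`, and use the reduced set for consensus.

**Verification:** This remedy has had little testing, so compare filtered and unfiltered runs at identical settings. Look for gains in both N50 and length without worse BUSCO recovery or proper pairing. Repeats will remain incomplete.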